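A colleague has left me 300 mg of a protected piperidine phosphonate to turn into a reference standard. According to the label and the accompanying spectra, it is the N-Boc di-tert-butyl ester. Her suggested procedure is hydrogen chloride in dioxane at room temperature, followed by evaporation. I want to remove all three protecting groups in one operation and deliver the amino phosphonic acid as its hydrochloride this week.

Unmasking an amine and a phosphonate together makes me ask what the ester groups turn into. With diethyl esters and bromotrimethylsilane, they become ethyl bromide, which can alkylate the new amine without heat or added base. For that reaction I would put in both 3-mercaptopropyl silica and triethylamine from the start.

These are tert-butyl esters, though. Acid removes them mainly as isobutene and tert-butyl chloride, and nothing here can generate ethyl bromide. The large excess of hydrogen chloride also keeps the piperidine protonated. Thiol silica is unnecessary, and triethylamine would only consume my acid.

I will follow her procedure, stirring the compound in a few milliliters of 4 M hydrogen chloride in dioxane, in a vented flask in the hood. When LC-MS shows that Boc and both esters are gone, I will evaporate, triturate with ether and dry the salt under vacuum. Routine proton and phosphorus NMR will confirm its identity, and I will check for residual dioxane before handing it over.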